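Dear colleague,

A treatment meant to loosen one thing often loosens others, and we mistake the damage for biology.

Immunologists lift macrophages from dishes with the enzyme mixture Accutase. Long, warm digestion also lowers staining of the surface protein CD11b, probably by cutting it, so the cells seem to carry less than they did in culture.

Biochemists split ribosomes by removing magnesium with EDTA. This also relaxes the ribosomal RNA and releases proteins such as RPS10, making a true component look unattached. Each preparation erases part of what it was meant to reveal, which brings me to your project.

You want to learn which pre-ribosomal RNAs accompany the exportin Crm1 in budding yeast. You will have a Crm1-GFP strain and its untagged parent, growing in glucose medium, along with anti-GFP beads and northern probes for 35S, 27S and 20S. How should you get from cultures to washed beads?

Your complexes must last for hours outside the cell, where sensitive contacts may fail while others hold. Your buffer stands where the digestion or magnesium removal stood, and the pre-ribosomes are what you could wrongly declare absent. The comparison cannot choose the recipe, however. EDTA does not prevent recovery here, and why the buffer matters is unknown.

Avoid the customary Tris/acetate/magnesium/Triton mixture, which suits assembly factors but can lose all of Crm1's pre-rRNAs. Break cycloheximide-treated cells in low-salt HEPES buffer with magnesium. Mix 250 µl of cleared extract with 500 µl of 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors and NP-40 at 0.2% final. Bind for two hours at 4°C and wash four times in the phosphate buffer with detergent. You should recover all three RNAs without adding Ran.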